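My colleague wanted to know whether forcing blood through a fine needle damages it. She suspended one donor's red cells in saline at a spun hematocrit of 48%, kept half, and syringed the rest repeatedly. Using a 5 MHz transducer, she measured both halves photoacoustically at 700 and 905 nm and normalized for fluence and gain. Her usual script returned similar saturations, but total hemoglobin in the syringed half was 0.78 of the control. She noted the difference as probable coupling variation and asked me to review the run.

Use the hemoglobin ratio to estimate lysis before blaming the coupling. It is tempting to expect equal signals because syringing removes no hemoglobin. Yet in a suspension this dense, apparent hemoglobin at these wavelengths behaves like the hematocrit of unbroken cells. Reduced scattering may contribute, though the mechanism remains open. Both amplitudes shrink together, which explains the similar saturations.

Her first estimate should therefore be 1 − 0.78, or 22% lysed, leaving an intact hematocrit of 48% × 0.78, or about 37%.

That damage figure could be several points too high, or more. She should lyse some control suspension completely, clarify it, and mix it back to represent 0, 10, 20 and 30% lysis. Measuring replicates without moving the transducer will give her a curve of estimated against true lysis from which to correct the result, along with a detection limit.

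Because the evidence for this approach is slim, she should also spin the syringed sample and assay total hemoglobin separately in both halves and the lysate. Real hemoglobin loss would imitate the effect.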